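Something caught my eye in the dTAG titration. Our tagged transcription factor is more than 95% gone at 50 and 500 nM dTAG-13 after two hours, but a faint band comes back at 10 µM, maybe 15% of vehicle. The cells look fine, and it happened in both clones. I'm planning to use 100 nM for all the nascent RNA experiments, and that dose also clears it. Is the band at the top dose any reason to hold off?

No, go ahead with 100 nM. The band at 10 µM is almost certainly the hook effect. At high concentrations, dTAG-13 occupies the tag and cereblon separately, so fewer complexes form that bring the two together. Seeing it in both clones with healthy cells fits that well. Your dose is a hundredfold lower and clears the protein, so the band needs no follow-up.

For the nascent RNA work, timing matters more. If you haven't already, blot at 15, 30, 60 and 120 minutes with 100 nM, and start labeling at the earliest point when the factor is gone, since that favors direct targets. Keep the compound in the medium during any labeling pulse, match the DMSO, and include untagged parental cells with dTAG-13 once. A spike-in is worthwhile if the factor might change transcription globally.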